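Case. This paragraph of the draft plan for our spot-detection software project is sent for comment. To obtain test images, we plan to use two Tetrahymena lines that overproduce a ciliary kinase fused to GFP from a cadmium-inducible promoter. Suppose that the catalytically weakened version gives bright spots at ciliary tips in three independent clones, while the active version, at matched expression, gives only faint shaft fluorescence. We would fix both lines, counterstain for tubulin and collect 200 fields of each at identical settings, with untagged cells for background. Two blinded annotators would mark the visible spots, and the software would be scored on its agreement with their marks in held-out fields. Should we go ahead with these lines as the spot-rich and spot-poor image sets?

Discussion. My first instinct is to wonder why the weakened kinase makes spots and the active one does not. From what I know of ciliary kinases, overproducing an active one can shorten cilia or change transport, so the difference might reflect altered tips as much as altered targeting. A weakened enzyme might also simply pile up where it cannot be released. Either would matter for a claim about normal localization. But I need only images containing visible spots and images containing few, and the project makes no claim about their cause.

Could the contrast be a fluke of one line? Three independent clones show the spots, and expression is matched, so I have little reason to worry. Cadmium stress or fixation could add fluorescent granules, and Tetrahymena food vacuoles can be autofluorescent. Untagged cells will show the background, however, and the tubulin stain shows where the cilia are. Fixation might dim the GFP somewhat, but bright spots should survive, and the annotators will judge the same fixed images that the software receives.

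I take more seriously the possibility that the software could recognize the line from cell shape or cilium length and succeed without detecting anything. That would work if the score were for classifying fields as rich or poor. Here it is scored against individually marked spots in held-out fields, so knowing the line does not tell it where to put a mark. Likewise, an occasional real spot in the active line is no labelling error, because the annotators will simply mark it.

Might faint spots go unmarked? Certainly, but the stated target is agreement with people on visible spots, and two blinded annotators suit that target. Identical settings keep the sets comparable, while the faint shafts offer a useful test of whether elongated fluorescence triggers false detections. Two hundred fields of each should provide plenty of examples.

None of my objections reaches the measurement being made, and I am fairly confident the plan will do its job. I would go ahead with both lines exactly as proposed.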